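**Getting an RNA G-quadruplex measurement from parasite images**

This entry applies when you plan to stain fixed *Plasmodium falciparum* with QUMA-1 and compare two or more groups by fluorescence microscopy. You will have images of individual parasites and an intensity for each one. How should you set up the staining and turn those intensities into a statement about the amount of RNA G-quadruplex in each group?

Run DNase, RNase and buffer-only slides side by side for every group. Although QUMA-1 is RNA-selective in human cells, much of its signal in fixed *P. falciparum* looks nuclear and is DNase-sensitive, so whole-parasite intensity overstates RNA. The evidence is limited, qualitative and confined to one preparation, so let these slides show how yours behaves.

Treat fixed, permeabilised parasites for 1 h at 37°C with DNase (0.12 U/µl), RNase (5 U RNase A and 20 U RNase T1) or buffer. Wash in PBS three times for 5 min, adding QUMA-1 (1 µM) and DAPI (2 µg/ml) the third time. Rinse in RNase-free water and image matched stages at the same settings, using DAPI to locate nuclei and verify DNA digestion.

- If DNase removes much of the signal, stop using total intensity as an RNA measure.
- If neither enzyme removes it, suspect background or failed digestion.
- If RNase removes some signal that DNase spares, treat that as candidate RNA quadruplexes.

Compare groups on that last component only. Without these controls, report only dye fluorescence.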